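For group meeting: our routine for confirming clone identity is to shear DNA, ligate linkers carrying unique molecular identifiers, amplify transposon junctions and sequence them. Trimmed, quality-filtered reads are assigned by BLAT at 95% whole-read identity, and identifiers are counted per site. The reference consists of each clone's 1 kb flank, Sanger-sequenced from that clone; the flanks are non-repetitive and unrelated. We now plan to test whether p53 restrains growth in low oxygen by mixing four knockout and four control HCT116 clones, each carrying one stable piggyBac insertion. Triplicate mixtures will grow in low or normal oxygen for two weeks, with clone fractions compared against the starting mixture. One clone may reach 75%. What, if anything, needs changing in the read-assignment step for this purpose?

The quantity required is each clone's change in fraction from the starting mixture, compared between oxygen conditions. Assignment would distort this if it moved reads between clones or lost them unequally in a way that varied among samples.

Unequal loss could arise if some clones matched their references less well than others, since a fixed identity threshold would then reject more of their reads. Here each reference was sequenced from the clone itself, so HCT116 variants are already represented. Trimming and quality filtering remove the main remaining sources of mismatch, and a 95% threshold allows about five differences per 100 bases. A few new mutations over two weeks would not use up that allowance.

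Transfer between clones matters most when one reaches 75%, because a small leak could inflate a rare competitor. However, the eight flanks are unrelated and non-repetitive. Ordinary sequencing errors cannot turn one into a 95% whole-read match to another, and a short shared stretch would not satisfy that criterion. Greater abundance supplies more reads without making them more ambiguous.

The junctions may still differ in how efficiently they are recovered. Counting identifiers removes the effect of duplicate reads, and any remaining constant, site-specific efficiency cancels when ratios between clones are compared with the same ratios in the starting mixture. Each clone has one stable insertion, so the sequence being assigned is the same at the start and in both oxygen conditions. A dominant clone will depress the other fractions, but that is a property of the mixture which the counts should reflect.

None of these routes is expected to create a false oxygen-dependent advantage for the knockouts. The read-assignment step should be used unchanged.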